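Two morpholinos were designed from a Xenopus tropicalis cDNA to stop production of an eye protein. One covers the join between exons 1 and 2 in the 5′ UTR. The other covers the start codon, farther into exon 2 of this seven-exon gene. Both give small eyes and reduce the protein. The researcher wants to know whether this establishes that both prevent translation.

Morpholinos reach the nucleus, where transcripts still contain introns. The first target is therefore split, but about 12 consecutive bases pairing beside a splice site can cause retention, on limited evidence. The second occupies an internal exon and can cause skipping despite covering the start codon. Either outcome can lower protein, so the RNA must be examined. If RT-PCR across exons 1 to 3 normally gives length L, retention gives L plus the intron, and skipping gives L minus exon 2. Test both at the phenotyping dose against control-injected siblings, exclude genomic DNA, and sequence shifted products.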